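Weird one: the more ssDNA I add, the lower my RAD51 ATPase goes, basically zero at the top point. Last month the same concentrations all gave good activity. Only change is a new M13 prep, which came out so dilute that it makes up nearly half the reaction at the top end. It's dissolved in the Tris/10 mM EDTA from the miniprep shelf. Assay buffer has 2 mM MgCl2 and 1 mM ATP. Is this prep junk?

The prep is probably fine, but its EDTA is taking your magnesium. At nearly half the reaction volume, it contributes almost 5 mM EDTA against 2 mM MgCl2, leaving essentially none for ATP hydrolysis.

1. To confirm it today, repeat the top point with extra MgCl2 equal to the EDTA carried in. Activity should return. Alongside it, add the same volume of Tris/EDTA alone to a working low-DNA reaction, which should kill it. Chelation releases protons, so check the pH if your assay is weakly buffered.
2. For a lasting fix, precipitate the DNA with 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, adding glycogen because it's dilute. Wash with 70% ethanol and dissolve in about a tenth of the original volume of 10 mM Tris, pH 8, with 0.1 mM EDTA. A centrifugal concentrator with a few buffer exchanges also works.
3. Remeasure A260 and repeat the titration, topping up with the new DNA buffer so every reaction receives the same volume.

If magnesium doesn't rescue it, suspect salt, PEG or phenol carried over from the prep, and do a chloroform extraction before precipitating.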